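## Convertase transgenes aimed at distant tissues can rescue

In *C. elegans* lacking the insulin DAF-28, losing the peptide-processing convertase EGL-3 sends most animals into dauer. An intestinal EGL-3 transgene reverses most of this defect, as does a neuronal one. Both tissues normally express EGL-3, but expression of its substrates INS-4 and INS-6 is detected only in neurons. Even a transgene aimed at muscle, which normally lacks EGL-3, partly rescues. Taking rescue as proof of where the enzyme normally works could therefore send you to the wrong tissue.

One possible, unconfirmed explanation is that secreted enzyme cleaves precursors outside cells. Alternatively, it may process other insulins locally, or the promoters may leak into neurons.

## How far this reaches

The convertase KPC-1 also rescues its own mutant from neurons or intestine, both of which normally express it. These findings come from one insulin-dependent dauer assay and aren't established in other labs or at native enzyme levels.

Results differ between labs for unknown reasons, so check your own phenotype. EGL-3 fully restores oxidant survival from FLP-1-producing neurons but fails from intestine. It fully rescues enhanced convulsions from cholinergic motor neurons but fails from command interneurons. The convertase AEX-5, although secreted, rescues muscle contraction from GABAergic but not cholinergic neurons. Distant tissues may or may not rescue, and full, cell-restricted rescue is an ordinary outcome.

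## Check which transgenes rescue

For dauer assays, use a *daf-28* loss-of-function background at 25°C. This exposes defects that *egl-3* and *kpc-1* single mutants don't show, and your conclusions then apply to that background.

Comparing tissues is a workable check:

1. Express the enzyme separately in substrate-producing cells, intestine and muscle, confirming expression with a co-transcribed fluorescent reporter.
2. Score two or three lines each against non-transgenic siblings. Don't assume any tissue is a negative control.
3. If only substrate-producing cells rescue, treat them as the candidate site.
4. If other transgenes rescue, report them as sufficient, without claiming secretion.

This shows which transgenes rescue, but not why. Reporters can miss weak promoter leak.

## Decide what your claim requires

To find the normal source, first try removing the native enzyme from each candidate tissue, alongside single-copy rescue. This approach isn't established in this assay, and redundant sources could mask loss from one tissue.

Rescue with the convertase's own promoter confirms that its loss causes the phenotype. When one cell group rescues fully and others fail, report cell-restricted sufficiency. Before claiming that a tissue normally supplies the required enzyme, remove it from that tissue.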